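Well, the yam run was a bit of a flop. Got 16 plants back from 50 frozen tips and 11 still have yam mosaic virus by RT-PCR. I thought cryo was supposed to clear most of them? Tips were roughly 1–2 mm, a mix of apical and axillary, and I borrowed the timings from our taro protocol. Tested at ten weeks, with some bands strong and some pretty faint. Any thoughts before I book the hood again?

Five negatives from 16 is a usable start, and you only need one to stay clean. Cryo can clear most plants, but that depends on genotype and protocol. I'd look at these, in order:

1. Your tips were probably too large and variable, letting infected cells survive. Use apical tips of about 1 mm with one or two primordia, from actively growing shoots. Run axillaries separately if you need them.
2. The taro timings may not suit yam, which would mainly explain the 32% recovery. Assuming you use PVS2, compare 20, 40 and 60 minutes on ice, with about 20 frozen tips and five unfrozen controls each. Poor controls suggest toxicity or cutting damage, while losses only after freezing suggest underprotection or slow warming.
3. Browning may be costing you survivors. Recover them in darkness for a week, moving to fresh medium after a day or two.

Count faint bands as positive for now, but re-extract those plants alongside a healthy control and an extraction blank to check for carryover. Isolate the five negatives and retest new leaves two to three months after acclimatisation, ideally again after tuber sprouting. You may not need another run.

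If you do and clearance stays low, give donors three to four weeks at about 36°C before excision.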